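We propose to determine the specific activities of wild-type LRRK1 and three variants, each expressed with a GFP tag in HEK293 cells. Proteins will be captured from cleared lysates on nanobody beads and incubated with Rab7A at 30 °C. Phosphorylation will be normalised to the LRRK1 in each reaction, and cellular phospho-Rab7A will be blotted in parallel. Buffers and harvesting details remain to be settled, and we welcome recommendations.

Unequal expression of the variants would be the usual objection, but normalising each reaction to its LRRK1 content answers it.

My concern is that the two measurements ask different things of the harvest. One needs a functioning enzyme, and the other needs efficient release of its product. Conditions that extract proteins well do not necessarily keep them active, so choosing by yield can mislead. A buffer picked here for its strong LRRK1 and Rab7A bands could depress the bead activities, making a partly active variant look dead.

The proposal should specify a detergent for each readout. Routine 1% Triton X-100 recovers LRRK1 normally but leaves it with low activity, by a mechanism not yet established. For the pull-downs, use 0.3% CHAPS in 50 mM HEPES pH 7.4, 150 mM NaCl and 270 mM sucrose, with protease and phosphatase inhibitors, and wash without Triton. Digitonin at 1% also works. As support for this is modest, confirm that wild-type activity approaches a recombinant standard. Both detergents roughly halve Rab7A extraction, so lyse separate dishes in Triton for the cellular blots, and never compare raw signals across buffers.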